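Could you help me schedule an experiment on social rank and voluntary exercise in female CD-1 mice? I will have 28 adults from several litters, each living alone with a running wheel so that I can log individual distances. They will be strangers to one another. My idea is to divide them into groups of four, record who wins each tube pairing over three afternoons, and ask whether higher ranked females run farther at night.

Tube rankings arise from contests in which one mouse has to back out. Adding up the outcomes produces an order even when every win is random, so three afternoons of totals could give you ranks that mean little.

In singly housed, unfamiliar C57BL/6J males, ranks are unstable over about a week of tube testing alone and steadier after home-cage resident-intruder encounters. That evidence is limited, and results vary from lab to lab. The pattern is not established in females or in CD-1 mice, so begin by checking yours.

1. Build each group from different litters, within two weeks in age and about two grams in weight. House the mice alone for about five days before starting, and keep them that way.
2. Give daily tournaments for at least seven days, each made up of two round robins with the order reversed in the second.
3. Start all mice at equal Elo ratings. After each contest, transfer K × (1 − E) points from loser to winner, where K is a fixed constant and E = 1 / (1 + 10^((loser's rating − winner's rating)/400)).
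4. Score how well ranks persist between round robins and how regularly the same female wins each pairing. Compare both scores, across all seven groups, with coin-flip simulations of your schedule.
5. Accept an individual group when its order holds for at least four round robins.
6. Leave any other group unranked and try the encounters. Each pair meets once in each female's cage, under dim red light, for 30 minutes to 1 hour, making twelve meetings over about six days. Monitor weight, as mice lose some during the protocol.
7. Repeat the tournaments and the check. If you need to attribute any improvement to the encounters, keep some groups tube-only for the same period.

Relate running distance to rank in the groups that pass, and leave the rest out of that analysis.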